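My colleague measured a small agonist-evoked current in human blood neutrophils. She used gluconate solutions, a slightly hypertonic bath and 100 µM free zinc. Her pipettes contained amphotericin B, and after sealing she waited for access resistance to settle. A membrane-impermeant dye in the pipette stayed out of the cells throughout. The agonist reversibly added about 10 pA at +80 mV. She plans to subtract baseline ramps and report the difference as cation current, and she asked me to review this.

The customary approach is to replace chloride, keep the bath a little hypertonic and leave out anion channel blockers, and its weakness appears when a neutrophil is dialyzed. Dialysis turns on LRRC8A-dependent channels without any swelling, and gluconate permeates them well enough to inflate a small outward current. Recordings through a ruptured patch therefore call for a blocker such as 100 µM NPPB.

Her cells, however, were reached through amphotericin pores, and dye exclusion shows that the patches held. Under these conditions the anion current stays essentially absent. Adding NPPB would risk altering the cation channel for no real benefit. Her plan is sound, and she should finish it as follows.

1. Keep the cells whose seal and access resistance were steady through baseline, application and washout.
2. Correct the voltages for the junction potential of the gluconate solutions.
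3. Average several ramps just before the agonist and several at the response plateau, then subtract the first average from the second.
4. Confirm that the washout ramps return toward baseline and that vehicle alone evokes nothing.
5. Read the amplitude and reversal potential from each difference curve, and divide the amplitude by cell capacitance.
6. Establish selectivity with the ordinary cation substitutions, holding free calcium and zinc constant and allowing for their binding to gluconate.
7. Summarize the current densities by donor, and state the recording configuration in the report.

Her zinc already suppresses proton current. The NADPH oxidase can become active in perforated neutrophils, spontaneously or with an agonist, so she should watch for its inward electron current as she would in any such experiment. Neither consideration requires an anion channel blocker or a new recipe. She can go ahead with the subtraction on the recordings she has.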